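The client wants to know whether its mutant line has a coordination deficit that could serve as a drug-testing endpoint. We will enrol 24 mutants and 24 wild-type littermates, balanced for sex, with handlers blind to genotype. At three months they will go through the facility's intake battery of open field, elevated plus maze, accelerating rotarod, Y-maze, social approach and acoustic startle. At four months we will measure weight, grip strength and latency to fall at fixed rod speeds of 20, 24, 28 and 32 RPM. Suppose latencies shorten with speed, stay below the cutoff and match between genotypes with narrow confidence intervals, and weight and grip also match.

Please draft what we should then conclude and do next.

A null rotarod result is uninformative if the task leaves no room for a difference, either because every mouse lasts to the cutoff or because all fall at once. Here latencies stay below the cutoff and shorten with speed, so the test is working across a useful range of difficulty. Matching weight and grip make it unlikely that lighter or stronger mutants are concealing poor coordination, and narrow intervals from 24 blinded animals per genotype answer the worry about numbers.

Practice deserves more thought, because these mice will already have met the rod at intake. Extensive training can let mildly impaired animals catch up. Both genotypes get the same exposure, but must they gain the same amount from it? If wild types start near their best and mutants have room to improve, even modest practice could narrow the gap. Two groups that had converged would still fall sooner at higher speeds and give tight intervals. Motor skills are also retained well, so I cannot count on a month to undo the lesson. The same result could therefore come from normal coordination or from a compensated deficit.

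The report should say that no fixed-speed difference was detected in mice previously tested on the accelerating rod, and that masking by practice is neither excluded nor shown. The client should not drop the endpoint on that basis.

The next step is to run the same fixed speeds on four-month-old littermates that have never been on a rod. As enrolment has not begun, we can arrange that simply by postponing the accelerating test. A precise match in naive animals would justify advising against this endpoint.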